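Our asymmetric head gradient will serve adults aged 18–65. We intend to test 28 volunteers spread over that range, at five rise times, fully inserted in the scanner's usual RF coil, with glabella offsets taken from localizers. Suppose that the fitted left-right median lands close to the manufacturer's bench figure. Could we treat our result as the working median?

Agreement with a bench figure can be false comfort when it substitutes for measurement under real conditions. On the facial left-right axis, bench thresholds can run well above scanner ones, probably in part because heads sit farther out and volunteers are older.

For that to mislead you, your estimate would have to rest on unverified depth or unrepresentative ages. Yours comes directly from the scanner, with imaged positions and enough people of the intended ages, which is how this threshold should be established. You can accept it whether or not the manufacturer agrees. Use your ordinary logistic fit, report the amplitude at which half feel stimulation, and derive operating limits as usual.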